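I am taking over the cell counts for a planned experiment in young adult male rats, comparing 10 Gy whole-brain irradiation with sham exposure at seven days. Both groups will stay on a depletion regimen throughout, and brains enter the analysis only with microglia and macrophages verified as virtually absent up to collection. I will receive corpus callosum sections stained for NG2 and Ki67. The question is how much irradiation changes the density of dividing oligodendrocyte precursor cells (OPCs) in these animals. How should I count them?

These counts come from pairing two signals: Ki67 marks a nucleus in the cell cycle, and NG2 outlines the cell around it. In ordinary adult male rat brain, that pairing can also pick up dividing microglia, which can label for NG2 and mostly keep their branches. Their division rises sharply a week after this dose, so in such tissue I would measure the Iba1+ share of the double-positive cells in each group.

Here, though, every brain I receive will have verified depletion of microglia and macrophages through to collection, shams included. Almost none will be left to mistake for OPCs. An Iba1 exclusion would have practically nothing to remove, and the usual double stain suits the question.

First, I'll have someone code the slides so that I can't tell the groups apart. I'll look at the single-stain and no-primary controls, then fix the acquisition settings for the whole series.

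Second, I'll outline the corpus callosum at matched levels and place fields on a regular grid with a random start. That keeps me from drifting toward the busiest patches.

Third, I'll take confocal stacks and accept a cell when its Ki67+ nucleus belongs to an NG2+ cell body. As usual, I'll leave out cells in vessel walls and apply the same counting-frame boundaries everywhere.

Fourth, I'll divide each rat's count by the volume sampled, which is the total frame area multiplied by the counted depth, and express it per cubic millimeter. Each animal contributes one value, however many fields I image.

Last, I'll divide the irradiated mean by the sham mean and give a confidence interval based on the variation among animals. I'll describe the result as the response in depleted rats, since that is what the design compares.

I will use the sections as supplied and report the NG2+/Ki67+ cells as dividing OPCs.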